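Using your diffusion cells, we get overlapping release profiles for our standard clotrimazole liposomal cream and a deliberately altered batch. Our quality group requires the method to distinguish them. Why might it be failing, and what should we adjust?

The likeliest cause is that the receptor medium or membrane is limiting transport, making both creams look alike. Clotrimazole is very poorly soluble in water, so start with the medium. Measure its solubility there at 32 °C, aiming for at least ten times your highest receptor concentration. If it falls short, try 30 to 50% ethanol in buffer, using the lowest level that works, since alcohol can diffuse back and disrupt the liposomes, erasing a real difference. If you already use plenty of alcohol, try less.

Next, check the membrane. Soak it in dilute drug solution to measure binding, and confirm that solution crosses readily. Even a large gap between solution and cream doesn't qualify it, because liposomes may interact with a membrane that passes free drug well. Run both creams on your current membrane and on prewetted 0.45 µm hydrophilic PTFE and polyethersulfone, then extract the used membranes in ethanol and assay retained drug. Reject any that combines slower release, longer lag and greater retention. Dialysis membranes are particularly prone to controlling the rate.

Dose and timing can also hide differences. Use about 300 mg or more, enough to cover the membrane evenly, with occlusion, degassed medium and stirring around 600 rpm. Sample at 0.5, 1, 2, 3, 4 and 6 hours, then compare slopes of amount released per area against the square root of time, using the linear region below roughly 30% release.

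The quickest way to separate a method problem from a batch problem is to run creams at 50, 100 and 150% strength, with six cells each. If those overlap, keep working on the method. If they separate, your alteration may not affect release. Changing vesicle size, for example, may do little when the cream base controls diffusion. Try a batch with substantially different lipid or thickener content, and control the original attribute with a direct test such as sizing or rheology. Include that batch in the membrane check, since extra lipid may increase interference.

Agree on the altered batch and criterion with your quality group beforehand. The usual comparison follows USP chapter 1724, with discrimination shown when the 90% confidence interval for the slope ratio is not contained within 75 to 133.33%.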